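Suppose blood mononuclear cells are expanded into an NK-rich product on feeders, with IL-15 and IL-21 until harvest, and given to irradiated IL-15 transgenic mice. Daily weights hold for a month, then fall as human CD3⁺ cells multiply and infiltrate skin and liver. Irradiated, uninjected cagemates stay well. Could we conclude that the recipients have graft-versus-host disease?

Radiation injury comes to mind, but the healthy cagemates argue against it. The abrupt change of environment also invites thought, since cells retain states acquired in earlier culture. One Bordetella mutant, for instance, inexplicably grows or fails in broth according to which agar it came from. Expanded NK cells can cause weight loss, probably through retained activation, which two to four cytokine-free days can prevent.

That reaction, however, appears within 24–48 hours. A month of steady weights excludes it, and late wasting with T-cell infiltration is the classic picture of graft-versus-host disease. Accept the usual diagnosis, apply humane endpoints, and deplete T cells from the next preparation, checking residual CD3⁺ cells before injection.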